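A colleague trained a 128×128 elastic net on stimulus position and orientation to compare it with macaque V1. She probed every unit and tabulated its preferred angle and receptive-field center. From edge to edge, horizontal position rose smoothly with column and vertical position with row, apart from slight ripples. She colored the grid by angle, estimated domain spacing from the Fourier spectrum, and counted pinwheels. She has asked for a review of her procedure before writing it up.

Her use of the grid is sound. Grid maps overstate the resemblance to cortex when a model lacks smooth global retinotopy. In topographic ICA, for example, distant clusters can represent the same image location at different orientations, so clustering has to be tested with the units placed at their receptive-field centers. Her table shows that position follows row and column from edge to edge. Replotting in visual space would give a slightly warped copy of the same map, and she can proceed with the usual analysis.

1. Display preferred orientation θ on the grid using a cyclic color scale, so that 0° and 180° share a color.
2. Form the complex map z = exp(2iθ). Doubling the angle makes orientations on either side of the wraparound count as similar.
3. Subtract the mean of z, compute its two-dimensional power spectrum, and average over direction. The reciprocal of the peak frequency, measured in cycles per grid step, is the domain spacing Λ.
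4. Walk around each square of four neighboring units, summing the orientation differences after wrapping each into the range from −90° to 90°. A total of +180° or −180° marks a pinwheel and gives its sign.
5. Leave out any border strip distorted by the edges of the net. Divide the remaining pinwheel count by the remaining area and multiply by Λ². This density is dimensionless, so grid steps need no conversion to millimeters.
6. Compare the density and the layout of the domains with macaque maps processed in the same way, reporting any filtering because it can alter pinwheel counts.

These steps amount to the procedure she has already followed, and her methods section should spell them out. It should also include a sentence describing the smooth progression of the centers, which tells readers why the grid represents a cortical surface. The grid map can remain her main figure.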